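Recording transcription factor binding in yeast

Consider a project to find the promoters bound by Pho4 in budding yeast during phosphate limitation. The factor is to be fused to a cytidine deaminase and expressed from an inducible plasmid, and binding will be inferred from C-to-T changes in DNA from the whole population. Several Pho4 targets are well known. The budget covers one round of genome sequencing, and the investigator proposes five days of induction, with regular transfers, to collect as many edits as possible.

The harvest time should be measured before the sequencing budget is spent. Edits pass to daughter cells, but that does not ensure that the edited share of a culture keeps growing. In Pseudomonas aeruginosa lacking uracil-DNA glycosylase, an induced LasR–AIDΔ fusion gives its highest bulk promoter editing at about 24 h, and further induction and passaging give less. Whether yeast shows such a decline, or when, is an open question. Take 24 h as the provisional harvest and test it as follows.

1. Choose two or three known target promoters at which the fusion produces detectable editing. Replace any that stays blank, since a bound site does not always yield a signal.

2. Induce three independent cultures, using the medium, temperature and transfer schedule intended for the map.

3. Sample each culture at 12, 24, 36 and 48 h. At every time, freeze a pellet large enough for genome sequencing.

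4. Amplify the chosen promoters from the bulk DNA of each sample and Sanger-sequence the products.

5. At each edited cytosine, estimate the edited fraction as the T peak height divided by the sum of the C and T peak heights. Use A and G for edits on the other strand, and follow the same positions throughout.

6. Plot the mean against time, showing the spread among the three cultures.

The shape of this curve decides the harvest. If editing falls by more than that spread, use the time of the peak. If it levels off, use the first time on the plateau. If it is still rising, use the latest sample, and go beyond 48 h only if additional samples show a gain.

The Pho4 investigator should therefore replace the five-day induction with this two-day series and send the frozen pellets from the earliest time of maximal editing for genome sequencing.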